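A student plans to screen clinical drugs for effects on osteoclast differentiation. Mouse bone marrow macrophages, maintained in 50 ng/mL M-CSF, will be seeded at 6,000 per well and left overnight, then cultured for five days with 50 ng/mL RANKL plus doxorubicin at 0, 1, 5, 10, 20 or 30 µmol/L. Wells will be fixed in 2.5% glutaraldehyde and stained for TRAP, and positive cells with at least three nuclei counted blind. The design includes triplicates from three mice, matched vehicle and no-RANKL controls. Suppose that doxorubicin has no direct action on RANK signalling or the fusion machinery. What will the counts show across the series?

The concentration range stands out, because 1 to 30 µmol/L is a great deal of doxorubicin to leave on dividing cells for five days. Marrow macrophages proliferate in M-CSF, and doxorubicin traps topoisomerase II and breaks their DNA. Could it simply kill the precursors before they fuse? For that to be negligible, the doses would have to sit below the toxic range. As a rough guide, several days of exposure inhibits or kills proliferating cells at tens to hundreds of nanomolar, so even the lowest dose is probably too high. Fusion usually begins around day three, leaving ample time for cell loss, and it also depends on cell density.

The counts will therefore collapse despite the absence of any direct action on RANK signalling or fusion. Vehicle wells with RANKL should contain plenty of multinucleated TRAP-positive cells, provided M-CSF is continued. Expect few or none at 1 µmol/L and essentially none from 5 µmol/L upwards, with mostly debris and sparse, shrunken cells remaining. The no-RANKL controls will also score near zero, but should retain a healthy macrophage layer.

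Blinding, replication and matched vehicle cannot separate killing from blocked differentiation. The student should run a parallel viability plate with M-CSF and the same drug exposure, count total nuclei, and move the series down to roughly 1 to 300 nmol/L. Only a fall in osteoclasts at doses that preserve precursor numbers would suggest a specific effect on differentiation.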